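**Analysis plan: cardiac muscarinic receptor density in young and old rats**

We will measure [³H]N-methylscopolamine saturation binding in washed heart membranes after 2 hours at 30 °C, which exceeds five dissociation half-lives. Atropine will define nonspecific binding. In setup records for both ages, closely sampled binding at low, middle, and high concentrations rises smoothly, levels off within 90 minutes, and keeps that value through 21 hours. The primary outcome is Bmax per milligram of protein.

Binding at equilibrium stays constant with further incubation, whereas an early peak gives way to a decline. Such a peak occurs near 20 minutes with this ligand and digitonin-solubilized M2 from Sf9 cells at 30 °C, apparently because sites slowly lose affinity, and that preparation requires about 15 hours.

Our membranes hold their first plateau through 21 hours across the concentration range, so there is no overshoot to wait out. We will retain the 2-hour incubation, fit each animal's specific binding to B = Bmax·[L]/(Kd + [L]), and compare Bmax between ages.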